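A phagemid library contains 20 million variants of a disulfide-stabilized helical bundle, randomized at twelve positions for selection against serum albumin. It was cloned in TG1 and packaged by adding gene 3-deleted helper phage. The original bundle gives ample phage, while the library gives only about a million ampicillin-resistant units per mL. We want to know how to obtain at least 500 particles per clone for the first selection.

Begin with what a titer measures, which is the summed output of all producer cells. If cells act independently, a culture with a fraction f of healthy producers should yield at least roughly f times the parent titer. Even if nine clones in ten made nothing, the loss would be only about one log.

A loss of several logs therefore suggests that nearly all clones fail or that some suppress the rest. To distinguish these, superinfect parent, library and an equal mixture. Independence predicts about half the parent yield from the mixture, so far less indicates suppression.

One possible route is that released phagemids carry harmful variants into other cells through F pili. Each step follows from closing that route.

1. Producers must lack pili, so they cannot receive helper by infection. Transform F-negative DH5alpha with kanamycin-resistant, gene 3-deleted helper DNA and make it electrocompetent.
2. The library must also enter as DNA. Grow the TG1 pool without helper, purify its plasmids and electroporate them into those producers.
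3. With T transformants and N equally abundant clones, a clone is missed with probability exp(−T/N). Retention is 1 − exp(−T/N), so 60 million transformants keep about 95%.
4. Both plasmids must persist. After recovery, grow overnight with 50 µg/mL ampicillin and 70 µg/mL kanamycin, using a non-baffled flask at 32°C.
5. Counting particles requires infection, so titer the cleared supernatant on TG1. Expect 10^10 to 10^11 ampicillin-resistant units per mL, with kanamycin-resistant units over 1,000-fold lower.
6. Copies per clone equal titer × volume / N, so 1 mL supplies 500 to 5,000. Buffer, block and pan it directly.
7. Recover selected phagemids in TG1, purify their DNA and electroporate fresh producers each round.

Success would not prove reinfection, because strain and helper delivery both change. Sequence before and after packaging to check diversity, and assess folding and display separately.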